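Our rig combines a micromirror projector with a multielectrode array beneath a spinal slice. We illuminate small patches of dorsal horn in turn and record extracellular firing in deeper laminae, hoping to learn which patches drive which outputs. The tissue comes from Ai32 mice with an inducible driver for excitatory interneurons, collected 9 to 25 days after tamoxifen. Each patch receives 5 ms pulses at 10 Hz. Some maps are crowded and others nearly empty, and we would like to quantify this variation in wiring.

Each spot on the map requires light to open channels, the current to fire an interneuron, and that spike to influence a target. Reading blank spots as missing wiring assumes the first two events occurred.

Start with the current. Recombination switches the opsin gene on, but photocurrent then builds over weeks, probably as protein accumulates. It can rise roughly tenfold between weeks one and three. A pulse of duration t depolarizes a cell by approximately I × R × (1 − exp(−t/τ)), where I is photocurrent, R is input resistance and τ is the membrane time constant. For 5 ms, 1 GΩ and 30 ms, each picoampere supplies about 0.15 mV. Thus 20 pA gives 3 mV, whereas 140 pA gives over 20 mV. Identically wired slices could produce empty or crowded maps simply because of their injection dates.

The procedure follows from this.

1. Wait at least three weeks after tamoxifen, and use the same interval for every mouse. This matters most.
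2. Patch labelled cells at −70 mV and measure peak current during 500 ms of projector light. Plot it against days since induction and adjust the wait. The three-week guide comes from a single line in unsliced cord and may not transfer to your optics.
3. Measure spike probability and jitter from rest at 0.1, 2 and 10 Hz with your mapping spot. Even with constitutive expression, Nts-Cre cells in unsliced cord often fail at 2 Hz, while parvalbumin cells in differently illuminated slices follow 10 Hz. The reason is untested.
4. Remap at a rate your cells follow, beginning with ten 5 ms pulses at 0.1 Hz.
5. Test candidate direct connections by patching targets, looking for short, invariant latencies and seeking confirmation in tetrodotoxin plus 4-aminopyridine.
6. Interpret blank regions only where you have verified that the illuminated interneurons fire.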